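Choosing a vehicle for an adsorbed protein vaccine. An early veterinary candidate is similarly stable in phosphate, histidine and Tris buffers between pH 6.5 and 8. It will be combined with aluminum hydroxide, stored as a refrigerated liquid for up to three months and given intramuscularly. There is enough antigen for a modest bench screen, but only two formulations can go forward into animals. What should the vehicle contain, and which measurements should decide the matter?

I would use 10 mM histidine with 150 mM sodium chloride at about pH 6.5. Tris at 10 mM and pH 7.4, with the same salt, is a good alternative if the protein binds better there, though its pH rises about half a unit on refrigeration. Avoid phosphate as the default because it exchanges onto aluminum hydroxide and can displace antigen. Basic proteins often bind better to aluminum phosphate.

Screen histidine and Tris, each with saline, reserving 9% sucrose for a protein that desorbs badly or precipitates in salt. Sucrose adds no ionic strength, and a low-salt formulation can adsorb well yet immunize poorly, possibly because salt changes how the gel aggregates. This may not hold for every antigen. Use the intended antigen dose and about 1 mg aluminum per mL, mixing gently for an hour.

Check first that most of the protein adsorbs. Percent bound does not rank potency, so 70 to 80% is acceptable if it holds steady. Assay the supernatant and confirm recovery from the pellet, using Bradford or ELISA because histidine interferes with BCA. Next compare antigen integrity, ideally with a conformation-sensitive antibody, then resuspension, particle size consistency, pH and osmolality. Test initially and after one, two and four weeks at 4 and 25 °C, continuing the refrigerated samples to three months.

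Take forward the best saline formulation and a stable one that releases antigen more readily in serum at 37 °C, perhaps the same vehicle with 2 to 5 mM phosphate, since the tightest binding does not always immunize best. Let antibody responses decide, ideally with a functional assay, at a fixed aluminum dose and about three antigen doses if numbers allow. Keep vials away from the refrigerator's back wall, as freezing irreversibly damages the gel.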